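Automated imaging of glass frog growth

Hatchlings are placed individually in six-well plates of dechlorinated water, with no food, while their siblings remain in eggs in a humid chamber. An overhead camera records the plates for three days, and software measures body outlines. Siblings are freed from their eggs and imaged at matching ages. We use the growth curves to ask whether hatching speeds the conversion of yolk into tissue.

An overhead outline hides the gut, and these hatchlings spend days in wells where biofilm can grow. Unfed larvae can be full of foreign material and defecating within two days, while siblings out of water still have yolk-filled guts.

1. Set up spare animals in both treatments, so that you can sample at the split and several times during the first two days.
2. Photograph their undersides with a dissecting microscope, euthanizing and opening any that are opaque. Body size cannot reveal what fueled growth.
3. Record yolk, swallowed matter and feces as three scores, using the embryos for comparison. Vanishing yolk does not rule out feeding.
4. Mark the last sample before ingestion on each curve, and end yolk claims there. A gap that opens later could reflect yolk use or incidental feeding.
5. For a longer window, rinse the hatchlings, filter the water and replace plates often. Inspect again, since cleaning may fail.

These precautions rest on qualitative evidence from a different frog. Your scores will show whether ingestion occurs here, though not how much growth it supplies.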